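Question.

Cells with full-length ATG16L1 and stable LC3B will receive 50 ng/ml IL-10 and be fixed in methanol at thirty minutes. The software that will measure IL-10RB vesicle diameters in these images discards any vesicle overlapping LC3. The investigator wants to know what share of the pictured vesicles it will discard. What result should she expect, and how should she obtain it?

Model answer. This is a single count of things passing through a compartment, and such counts mislead about traffic because they also reflect length of stay. Macrophage numbers in an inflamed mouse abdomen, for instance, can be normal despite defective migration, possibly because entry and exit both slow.

IL-10RB probably passes LC3 quickly, so ligand alone understates delivery. Measuring delivery calls for bafilomycin A1 pretreatment, which exposes WD40-dependent overlap despite blocking some other functions of that ATG16L1 domain.

However, the error requires an inference about traffic, and she is making none. Only vesicles that overlap at fixation are discarded, however many did so earlier.

She should expect a small share, and use IL-10 alone as planned. For each cell, she should divide LC3-positive receptor vesicles by all receptor vesicles, and report that as the fraction excluded.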